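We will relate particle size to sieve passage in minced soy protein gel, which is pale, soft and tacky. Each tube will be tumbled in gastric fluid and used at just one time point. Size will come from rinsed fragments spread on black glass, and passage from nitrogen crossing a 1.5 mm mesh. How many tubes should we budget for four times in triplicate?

Review: Repeated sampling will not deplete the digests, since each tube is used once. My concern is that rinsing and spreading alter the thing being measured. Adhesive pieces can travel as a unit, and washing them apart hides that unit from every replicate alike.

If tacky soy gel behaves this way, your sizes will be too small to explain its retention, and you may wrongly conclude that size is irrelevant. For soy this is only a suspicion. However, sticky pH 3 whey mince can be held back, probably as clumps, when equally fine pH 5 mince passes.

Budget 24 tubes, twelve for sieving and twelve for imaging, plus blanks and a small pilot. Photograph each imaging digest undisturbed in its own fluid, measuring clumps whole, before diluting it for a second picture. Include a nonsticky gel in the pilot to gauge accidental overlap. If soy clumps, its apparent size should fall further on dispersal than the control's does.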